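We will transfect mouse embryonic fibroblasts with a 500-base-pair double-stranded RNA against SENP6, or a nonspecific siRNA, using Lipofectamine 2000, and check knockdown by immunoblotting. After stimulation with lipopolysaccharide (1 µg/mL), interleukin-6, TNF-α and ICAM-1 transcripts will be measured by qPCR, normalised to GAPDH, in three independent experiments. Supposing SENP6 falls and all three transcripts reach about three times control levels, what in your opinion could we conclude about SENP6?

My first thought is that SENP6 restrains the LPS response, but the two RNAs differ in more than sequence. A 500-base-pair duplex delivered by lipid looks like viral RNA to a fibroblast. It can activate RIG-I, MDA5, TLR3 and PKR, driving interferon and NF-κB signalling, whereas a short control siRNA largely escapes these sensors. Could that give a threefold rise? Easily, since IL-6, TNF-α and ICAM-1 all respond to these pathways. Even the immunoblot is ambiguous, because PKR and RNase L can suppress protein synthesis generally, and RNA degradation could disturb GAPDH normalisation.

I also wonder about silencing of unintended transcripts. That is possible, but it would have to hit a relevant regulator, while sensing of long double-stranded RNA is expected whatever the sequence.

So I could conclude nothing about SENP6's role in inflammation from this result, and the likeliest explanation is an antiviral response adding to LPS stimulation. I would repeat with two or three independent 21-nucleotide SENP6 siRNAs and a matched control, with and without LPS, check that Ifnb1 and Ifit1 stay low before stimulation, and rescue with siRNA-resistant SENP6. An unrelated 500-base-pair duplex would show how much of the original effect came from length alone.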